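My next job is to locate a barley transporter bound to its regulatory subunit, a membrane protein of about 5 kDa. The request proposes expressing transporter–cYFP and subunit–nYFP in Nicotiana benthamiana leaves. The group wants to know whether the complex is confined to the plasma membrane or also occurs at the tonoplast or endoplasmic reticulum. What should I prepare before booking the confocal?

The word "confined" demands the most, because it means excluding compartments. One glowing pairing can't do that. With C-terminal tags, the similarly small viral protein P3a and its partner P17 light up plastids in either pairing, yet mitochondria appear only when P3a carries cYFP. The P3a homodimer also moves from mitochondria to the ER when its tags move from the N to the C terminus.

Does nYFP get in the way of the tail that P3a needs to reach mitochondria? Most likely it does. I can't just pick the lightest tag, though, since P3a gets there with a whole fluorescent protein on that end. Will the barley subunit be sensitive too? My guess is that it could well be, and checking is cheap.

I'll first make four subunit fusions, with nYFP or cYFP at either end, and pair each with the transporter carrying the complementary fragment. This comparison matters most. I'll also express the subunit alone with an intact fluorescent protein at each end.

Next I'll infiltrate the combinations side by side, with negative controls and markers for the plasma membrane, tonoplast and ER. I'll start with equal shares of the strains, totalling an OD600 of 0.3 or less, and image live on day three. The intact fusions get a dilution series, since a heavy dose can cause aggregates and the lightest might conceal a real site. A short series for the split pairs costs little extra.

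I'll choose cells without looking for marker overlap and report every configuration separately. A site found in just one stays provisional, as the comparison won't tell me which pattern is native. Only if they disagree would I consider mutating a suspected targeting signal while tagging the opposite end.

I'll order all six subunit fusions and the second transporter fusion before booking.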